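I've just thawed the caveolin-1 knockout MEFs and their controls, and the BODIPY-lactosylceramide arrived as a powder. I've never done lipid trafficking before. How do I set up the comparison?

Use prolonged loading, since caveolae bud slowly and brief uptake can miss a sorting defect. After two recovery passages and a caveolin-1 western, plate both lines on glass-bottom dishes to reach 60% confluence.

Dissolve the powder in ethanol to 1 mM, warming gently. Inject 50 µL into 1 mL of vortexing, serum-free HEPES-buffered medium containing 3.4 mg of fatty acid free BSA. Freeze aliquots in the dark.

Dilute tenfold to about 5 µM and load for 3 hours at 37°C. Wash and chase for 1 hour, adding 20 nM LysoTracker Deep Red near the end. Image live with identical FITC and far-red settings. Compare the fraction of BODIPY in lysosomes across three experiments, expecting lysosomal dots in knockouts and a Golgi-like pool in controls.

Alongside, label for 30 minutes on ice, wash, warm for 15 minutes, and strip with cold 5% fatty acid free BSA (six 10 minute washes). Include unwarmed dishes, unstripped for binding and stripped for background, plus fluorescent transferrin as a clathrin control. The lines should match here, but results vary between labs, so check both timings and confirm differences with another clone or rescue.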